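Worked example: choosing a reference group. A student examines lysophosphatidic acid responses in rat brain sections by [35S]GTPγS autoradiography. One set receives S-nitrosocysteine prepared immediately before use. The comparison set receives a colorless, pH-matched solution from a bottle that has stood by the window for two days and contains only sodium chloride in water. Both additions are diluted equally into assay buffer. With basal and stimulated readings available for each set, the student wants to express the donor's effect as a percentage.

The comparison set is a suitable reference. Old control solutions become a concern when they once contained an S-nitrosothiol, because decayed S-nitrosocysteine can strongly inhibit receptor-stimulated binding, probably through its breakdown products. This bottle holds only salt and water, so two days of daylight cannot have generated those products. The donor itself was fresh.

Proceed with the ordinary calculation: 100 × (donor agonist − donor basal) / (control agonist − control basal). Use each set's own basal reading, since fresh donor can raise it. A value below 100 indicates a reduced response to lysophosphatidic acid.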